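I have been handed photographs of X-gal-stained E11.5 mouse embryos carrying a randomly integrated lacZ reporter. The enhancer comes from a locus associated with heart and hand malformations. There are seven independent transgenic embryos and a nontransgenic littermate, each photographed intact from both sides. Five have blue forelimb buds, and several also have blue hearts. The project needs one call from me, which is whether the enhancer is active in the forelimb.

Are photographs enough? They would not be if I had to declare the liver inactive. Liver stain can go unnoticed in a convincing whole embryo, probably because that organ is coloured by blood and tucked beneath the heart, so I would want sections embedded without xylene. My call, however, concerns the forelimb bud, which is pale and projects into plain view. I will score the photographs as usual, compare them with the littermate, and call the enhancer active if at least three independent embryos share the same forelimb domain.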